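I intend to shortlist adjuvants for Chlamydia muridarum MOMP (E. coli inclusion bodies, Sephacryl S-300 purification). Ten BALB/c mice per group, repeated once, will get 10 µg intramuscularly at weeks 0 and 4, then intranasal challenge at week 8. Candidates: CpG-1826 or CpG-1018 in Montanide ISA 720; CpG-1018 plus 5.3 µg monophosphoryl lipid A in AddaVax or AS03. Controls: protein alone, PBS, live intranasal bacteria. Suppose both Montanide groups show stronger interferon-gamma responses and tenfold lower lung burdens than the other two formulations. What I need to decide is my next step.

Let's start with what we have compared. Stronger interferon-gamma and lower lung burdens fit together, because Chlamydia control depends heavily on Th1 cells, and a tenfold difference is substantial.

Could residual E. coli endotoxin in the MOMP explain it? Size exclusion may leave some, and it could mask the benefit of added monophosphoryl lipid A. But every formulation gets the same antigen, and we have a protein-alone control. Endotoxin would need to favour Montanide strongly and selectively to create this gap, which seems unlikely.

We also changed the emulsion and monophosphoryl lipid A together, so we can't assign the difference to one ingredient. That limits the mechanism we can claim, but we are choosing whole formulations, and CpG-1018 appears on both sides.

So we shortlist both Montanide formulations, provided they clearly beat PBS and protein alone, using the live group as our benchmark. If they perform similarly, we lead with CpG-1018, which is already used in a licensed human vaccine, and keep CpG-1826 as the mouse reference. Next we test durability and, if genital disease is the target, protection against vaginal shedding and oviduct pathology. We should score injection sites alongside, since local reactions are the main drawback of water-in-oil emulsions.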